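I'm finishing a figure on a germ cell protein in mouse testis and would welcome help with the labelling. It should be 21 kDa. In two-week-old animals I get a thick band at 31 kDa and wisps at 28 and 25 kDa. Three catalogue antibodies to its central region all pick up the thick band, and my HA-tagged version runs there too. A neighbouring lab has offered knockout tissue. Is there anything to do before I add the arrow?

Accept that tissue, because it can decide where the arrow belongs. Your three antibodies may be repeating one mistake, since they target the same stretch. HA may also hold your construct back more than you would calculate, making the match a coincidence. One of those wisps could be your protein.

Here is the order I would work in.

1. Check by RT-PCR that the knockout really lacks full-length message.
2. Order an antibody to a terminus outside the existing immunogens.
3. Consult expression data for the best age, as two weeks may precede the peak.
4. Blot matched amounts of knockout and littermate testis with all four antibodies, following each band separately. Check that the mutant still has the relevant germ cells, since losing them would remove unrelated proteins too.
5. Run cells expressing the protein with HA, without HA and with vector alone, and probe for the protein itself.

Point the arrow at whichever band vanishes in the knockout, shows with central and terminal antibodies, and travels with the HA-free product. Label survivors "probably nonspecific".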